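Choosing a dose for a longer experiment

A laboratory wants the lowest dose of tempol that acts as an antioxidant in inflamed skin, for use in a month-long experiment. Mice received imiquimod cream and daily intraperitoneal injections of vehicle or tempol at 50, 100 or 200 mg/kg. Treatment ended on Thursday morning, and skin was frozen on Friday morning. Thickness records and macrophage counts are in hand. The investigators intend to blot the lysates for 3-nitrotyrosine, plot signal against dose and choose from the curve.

The curve needs new skin, collected about 30 minutes after an injection. In this model, tempol at 200 mg/kg lowers 3-nitrotyrosine within half an hour, but the signal returns to diseased levels by 24 hours, even when pathology improves. Friday's samples could therefore give a flat curve for an active drug. Nitrated proteins may turn over quickly and be replaced once tempol clears, although this explanation is untested.

1. Set up each dose group alongside diseased vehicle controls and healthy mice.
2. Measure thickness on the endpoint day, then give a final injection 30 minutes before euthanasia. If acute dosing could disturb other readouts, collect a separate cohort after its last scheduled dose.
3. Inject vehicle on the same schedule, and match the time since the last cream application. Stagger injections to give every mouse the same interval, then excise and snap-freeze the skin immediately.
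4. If persistence matters, include tempol and vehicle groups collected at 24 hours.
5. Homogenize in 2% SDS buffer with protease inhibitors and load about 50 µg of protein. Because many proteins are nitrated, quantify the whole lane relative to a loading control such as GAPDH.
6. Confirm that diseased vehicle skin exceeds healthy skin. Then compare each dose with vehicle collected at the same time, and state the interval on the curve.

Other markers are unlikely to rescue the stored samples. Protein carbonyls can rise with disease without responding to tempol, and 4-hydroxynonenal adducts may not rise at all.

The evidence for this timing is limited and semiquantitative, and the peak and duration of suppression are unknown. Pilot early, intermediate and pre-dose collections before rejecting a lower dose. Finally, weigh the curve alongside the pathology, since a brief fall in nitration does not by itself establish lasting benefit.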